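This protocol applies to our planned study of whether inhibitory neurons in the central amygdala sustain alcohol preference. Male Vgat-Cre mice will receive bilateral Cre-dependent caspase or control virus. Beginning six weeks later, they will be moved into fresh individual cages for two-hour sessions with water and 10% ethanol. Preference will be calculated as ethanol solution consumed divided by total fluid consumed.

Bottle weights reflect anything that interrupts drinking, including seizures. Killing these neurons with diphtheria toxin A makes essentially all males epileptic by two months and kills over a third by four; caspase may carry similar risks.

1. Film both groups entering fresh cages at six weeks and, ideally, two months, since novelty favors seizures.
2. Assign modified Racine scores blind, to prevent bias.
3. Review unexplained deaths, which could be seizures.
4. Given seizure signs or unexplained immobility, first try video with EEG during drinking sessions.

Interpret preference only after this assessment.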